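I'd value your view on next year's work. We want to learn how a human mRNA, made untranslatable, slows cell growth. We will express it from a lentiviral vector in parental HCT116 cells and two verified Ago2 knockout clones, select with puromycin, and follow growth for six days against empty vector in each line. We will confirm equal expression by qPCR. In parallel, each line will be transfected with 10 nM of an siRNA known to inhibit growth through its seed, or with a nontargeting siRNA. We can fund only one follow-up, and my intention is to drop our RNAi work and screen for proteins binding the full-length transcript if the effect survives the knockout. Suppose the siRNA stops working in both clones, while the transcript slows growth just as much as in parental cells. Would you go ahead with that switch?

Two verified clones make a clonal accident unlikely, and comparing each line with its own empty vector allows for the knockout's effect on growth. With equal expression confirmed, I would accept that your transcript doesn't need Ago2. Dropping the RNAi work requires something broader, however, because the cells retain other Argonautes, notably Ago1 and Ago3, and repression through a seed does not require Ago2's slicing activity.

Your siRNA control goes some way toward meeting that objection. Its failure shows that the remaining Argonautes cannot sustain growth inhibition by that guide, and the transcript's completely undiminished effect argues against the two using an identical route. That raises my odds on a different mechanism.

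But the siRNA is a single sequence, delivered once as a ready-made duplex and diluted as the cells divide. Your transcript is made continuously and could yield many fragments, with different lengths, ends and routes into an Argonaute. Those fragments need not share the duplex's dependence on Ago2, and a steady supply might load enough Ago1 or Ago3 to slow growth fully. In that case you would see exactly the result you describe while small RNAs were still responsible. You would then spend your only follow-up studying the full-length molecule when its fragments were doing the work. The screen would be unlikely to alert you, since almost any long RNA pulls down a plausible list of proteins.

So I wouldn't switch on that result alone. What you need to learn is whether these clones can still support a seed effect when the guide is supplied the way your transcript is. Removing more Argonautes would not settle that by itself, since even cells lacking Ago1, Ago2 and Ago3 retain Ago4. Expressed shRNAs have been found experimentally to stay toxic sometimes in Ago2-deficient cells where transfected siRNAs fail. Results differ between labs and the cause is unproven, so this needs checking in your own clones.

I would add two known seed-acting shRNAs and a scrambled control to the present experiment, with a comparable lentiviral vector, the same puromycin selection and the same six days of growth. Confirm their expression, and compare each with the scrambled control within each line.

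If both inhibit parental cells but fail in the knockouts while your transcript keeps working, you have evidence against RNAi and can reasonably fund the screen. If either still works, the knockout cannot exclude RNAi. In that case, conclude only that Ago2 is not required in these cells, and spend the follow-up on sequencing the small RNAs bound to all the Argonautes.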